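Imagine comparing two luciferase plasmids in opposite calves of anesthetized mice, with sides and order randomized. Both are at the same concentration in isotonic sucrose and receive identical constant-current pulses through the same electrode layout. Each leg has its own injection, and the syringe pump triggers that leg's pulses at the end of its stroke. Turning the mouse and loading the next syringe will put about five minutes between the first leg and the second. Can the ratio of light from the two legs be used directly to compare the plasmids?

The pump fires the pulses as each injection ends, so neither bolus waits in the muscle. Following the signal back to its origin shows why this settles the question.

1. The stimulator supplies a current I through tissue of conductance G. The resulting voltage is V = I/G.

2. For a given electrode geometry, the field is proportional to voltage. We can write E = kI/G, where k is the same for both legs.

3. Injected sucrose lowers G locally in mouse muscle, after which G quickly recovers. Thus E(t) = kI/G(t), where t is the time from injecting that particular muscle to pulsing it.

4. When t reaches one minute, expression is roughly half what immediate pulsing gives. The declining field is a likely cause, with dispersal or degradation of DNA as other possibilities. Each of these starts only when the solution enters the tissue.

5. The light from a leg can therefore be written as L = P × f(t), apart from ordinary variation. Here P is the plasmid's output with immediate pulsing, and f(t) is the fraction retained after a wait, with f(0) = 1.

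6. The ratio between legs is L₁/L₂ = (P₁/P₂) × f(t₁)/f(t₂). Timing distorts it when the waits differ, as happens if both legs are injected together and then pulsed in turn.

7. In this design, t₁ and t₂ are both effectively zero. During the five-minute changeover, the first leg has already been pulsed, and the second contains neither sucrose nor DNA. The changeover appears in neither t, so it allows no conductance rebound, dispersal or breakdown in the tissue ahead of the pulses.

The timing factor is therefore one, leaving L₁/L₂ = P₁/P₂. Run the experiment as planned, and compare the plasmids using the ordinary within-mouse ratios.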